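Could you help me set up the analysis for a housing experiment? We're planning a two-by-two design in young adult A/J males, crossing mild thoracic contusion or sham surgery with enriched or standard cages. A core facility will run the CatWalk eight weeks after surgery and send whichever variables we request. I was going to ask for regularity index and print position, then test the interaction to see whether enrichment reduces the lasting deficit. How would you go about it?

Add girdle support (time on both forepaws or both hindpaws alone) and four-paw support to your request. Both detect mild contusion in A/J males at eight weeks. Your two variables can miss it, leaving no visible deficit for enrichment to reduce. Even shams have abnormal print positions and regularity near 50%.

1. Have the core record a few mice before surgery, ideally beside C57BL/6, and all four groups at week eight. Ask for at least three uninterrupted crossings per mouse, with speeds and verified paw labels.
2. Inspect the sham baseline in each housing condition. Those A/J shams are the reference for the corresponding injured group.
3. Model each mouse's mean for each support measure using injury, housing and their interaction, with cage as a random effect.
4. Refit with speed included. Housing or injury could change pace, which itself alters support times.
5. Obtain blinded Basso Mouse Scale scores and read any null gait result against them.

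Base your gait conclusion on whether enrichment narrows the injured-versus-sham gap in the two support measures.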